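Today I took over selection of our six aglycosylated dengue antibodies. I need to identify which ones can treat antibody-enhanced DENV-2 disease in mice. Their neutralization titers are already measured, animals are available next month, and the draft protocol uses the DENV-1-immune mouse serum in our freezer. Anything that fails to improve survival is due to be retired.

Mice and people make different dengue antibodies, and a treatment that cannot overcome one mixture may overcome the other. Our freezer stock alone therefore cannot justify retiring anything.

I will add primary DENV-1 convalescent sera from at least two people, pilot their doses, and base retirement on survival in those arms. Beforehand, I will measure suppression of each serum's peak enhancement on K562 cells, which should guide me better across epitopes than our titers. This rests on little evidence, so I will check culture against survival for each donor.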